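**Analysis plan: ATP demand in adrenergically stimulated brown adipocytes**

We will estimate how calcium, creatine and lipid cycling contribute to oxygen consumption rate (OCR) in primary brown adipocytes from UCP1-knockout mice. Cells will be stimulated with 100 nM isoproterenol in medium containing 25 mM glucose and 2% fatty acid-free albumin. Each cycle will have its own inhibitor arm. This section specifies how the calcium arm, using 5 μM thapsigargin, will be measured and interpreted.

**Acquisition.** Thapsigargin will be delivered during the recording. Under these conditions it raises resting OCR and leaves the stimulated peak undiminished. Pretreating the plate and subtracting the last reading before isoproterenol would therefore credit calcium cycling with a share created by the higher baseline.

On one plate, we will record resting OCR (A), inject thapsigargin or vehicle, and read for one hour to obtain the post-drug baseline (B). We will then inject isoproterenol and record the peak (P).

**Calculation.** Each well will yield two responses, P − A and P − B, and each will be compared with vehicle. A reduction confined to P − B identifies a raised baseline. A preserved P − A cannot by itself exclude dependence on the calcium pump SERCA, because the drug could add respiration by one route while removing it by another. Parallel wells will receive FCCP to show whether the peak is simply the respiratory ceiling.

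**Confirmation.** Separate cultures will undergo either 72 hours of SERCA2 (Atp2a2) knockdown or one hour with 20 μM BAPTA-AM. We will verify reduced expression and buffered intracellular calcium, respectively. The tests will be interpreted jointly, since another isoform might compensate for SERCA2.

**Expectations.** In these cells, knockdown changes stimulated OCR little and chelation has no detectable effect, so we expect at most a minor calcium contribution. The lipid arm can retain ordinary pretreatment. Combined ATGL and HSL inhibition removes most of the response, and DGAT1 inhibition removes about half.

**Decision rules.** If thapsigargin leaves the baseline unchanged, we will use the conventional increment. If it lowers the peak, we will exclude toxicity and require independent confirmation. If the baseline rises and the peak holds, we will report both responses and await knockdown and chelation. Should the response survive both, calcium cycling will be assigned no major share.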